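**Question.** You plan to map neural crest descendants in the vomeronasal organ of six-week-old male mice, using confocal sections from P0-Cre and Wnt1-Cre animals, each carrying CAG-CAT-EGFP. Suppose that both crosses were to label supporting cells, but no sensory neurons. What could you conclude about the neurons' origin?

**Model answer.** Very little. The crosses rely on one indicator, and a shared component repeats its errors in every test. Bacterial family trees built by different algorithms can likewise agree on the wrong genus because they use one flawed alignment. Here the common input is the reporter, whose failure would falsely exclude crest ancestry.

In postnatal olfactory epithelium, CAG-CAT-EGFP can miss receptor neurons with both drivers while marking adjacent cells, whereas P0-Cre with ROSA26-lacZ marks a subset. Results there are mixed across laboratories, and in the vomeronasal organ this is only a suspicion. I would repeat with ROSA26-lacZ, accepting a negative only if the reporter recombines when the drivers act and, after germline activation, labels virtually all these neurons at six weeks.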